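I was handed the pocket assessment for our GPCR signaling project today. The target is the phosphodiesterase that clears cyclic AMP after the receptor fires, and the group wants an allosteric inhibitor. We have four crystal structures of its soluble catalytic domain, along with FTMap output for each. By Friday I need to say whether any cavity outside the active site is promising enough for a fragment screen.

My first question is whether I can read the cluster counts in the ordinary way. I would hesitate if I were mapping the receptor itself. Inside a seven-helix bundle, real allosteric pockets often miss the 16-cluster mark, probably because orthosteric and lipid sites take so many probes. There I would keep the top three from FTMap or FTSite and consider adjacent hot spots together.

But the receptor is only upstream biology here. What we mapped is a soluble enzyme domain, which is just the sort of protein the conventional criterion was developed on. I have no reason to replace it.

I will confirm that ligands and water were removed and that missing side chains have not left artificial holes. Then I will locate the active site in each map and look elsewhere for hot spots with 16 or more clusters, checking for nearby secondary hot spots that a fragment could grow into. I will recommend any cavity that qualifies. If none does, I will report that these four structures show no convincingly druggable allosteric pocket.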